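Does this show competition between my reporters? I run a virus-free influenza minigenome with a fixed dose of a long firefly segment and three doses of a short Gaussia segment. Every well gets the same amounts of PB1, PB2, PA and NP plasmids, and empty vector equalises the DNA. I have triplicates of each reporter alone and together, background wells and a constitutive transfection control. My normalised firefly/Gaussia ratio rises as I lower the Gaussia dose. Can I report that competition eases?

Normalise each mixed well to single-reporter wells at the matching reporter doses. If that is how you obtained your ratio, the usual reading holds, and competition eases as you lower the Gaussia dose.

This ratio can mislead about output when someone raises polymerase without NP. Expression can then fall, especially from the long segment, and a shrinking firefly-alone reading can push the ratio up. Your four support plasmids are the same in every well, and your firefly-alone reference is shared across the series. That problem does not arise, so you need no extra polymerase or NP conditions.

Carry on with the ordinary analysis.

1. Check that the triplicates agree and that the constitutive control shows comparable transfection. The Gaussia segment cannot serve this purpose, because it is one of the competitors.
2. Subtract background from each channel, and confirm that the readings sit comfortably above it and within the instrument's linear range.
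3. At each Gaussia dose, calculate R = (F together / G together) / (F alone / G alone), where F is firefly and G is Gaussia. Take G alone from the same dose, so that simply supplying less Gaussia template is accounted for.
4. Plot R against Gaussia dose. Values below one mean that competition favours Gaussia, and movement towards one means that the reporters are becoming more evenly balanced.
5. Show the firefly and Gaussia readings beside R, as you normally would. If you want to state how much firefly recovered, take that figure from its counts in the mixed wells, since R describes balance.
6. Repeat on independent transfection days and report the variation between them.

You can then write that, at this fixed supply of polymerase and NP, lowering the dose of the short segment reduced its competitive advantage. Give the support plasmid amounts in your methods, since the strength of competition depends on them.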